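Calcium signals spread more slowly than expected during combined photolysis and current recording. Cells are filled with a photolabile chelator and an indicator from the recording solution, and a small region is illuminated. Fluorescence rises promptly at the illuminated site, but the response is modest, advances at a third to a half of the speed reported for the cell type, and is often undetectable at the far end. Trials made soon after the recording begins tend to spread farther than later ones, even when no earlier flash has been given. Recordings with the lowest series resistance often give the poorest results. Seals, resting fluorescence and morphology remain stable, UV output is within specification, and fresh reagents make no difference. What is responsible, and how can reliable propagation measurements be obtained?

The likeliest cause is whole-cell loading. Unoccupied cage and indicator capture released calcium, and both accumulate with time, faster at low series resistance. The pipette probably also acts as a sink by continually supplying fresh chelator, which can make spread look slower toward it.

Measure speed and direction in intact, unpatched cells lightly loaded with NP-EGTA AM and Fluo-4 AM. When you need currents, combine AM loading with perforated patch. Esters still buffer, and their intracellular concentrations are unknown, so try several loading levels and compare within batches at similar response amplitudes.

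If whole-cell recording is essential, omit any additional EGTA or BAPTA, reduce the indicator to 25 to 50 µM, and consider a lower affinity dye such as Fluo-5F. Try a quarter of the present cage concentration, partly loaded with calcium while keeping free calcium near 100 nM. Flash at a fixed time after break-in, within a narrow range of series resistance, and confirm speeds and any asymmetry in intact cells. If propagation depends on IP3 receptors, caged IP3 avoids the chelator altogether.

Washout of cytoplasmic constituents would give the same time dependence. To distinguish it from buffering, compare early and late responses to a local agonist puff, using minimal indicator with and without cage. Slowing only with cage indicates buffering, whereas decline in both suggests washout. For washout, include 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine, with NP-EGTA as the cage because DM-nitrophen binds magnesium.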